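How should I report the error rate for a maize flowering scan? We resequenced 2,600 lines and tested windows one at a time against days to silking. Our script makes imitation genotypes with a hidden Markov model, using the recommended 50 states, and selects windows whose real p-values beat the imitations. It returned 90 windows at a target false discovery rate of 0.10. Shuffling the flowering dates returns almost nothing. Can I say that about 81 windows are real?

Small p-values in such a scan arise both from causal windows and from windows merely correlated with them. Your imitations, known as knockoffs, are meant to separate the two by carrying the same correlations. Hidden Markov knockoffs paired with marginal tests can let through too many false windows, plausibly because they carry those correlations too weakly. Neither using 50 states nor discarding rare alleles protects you. Shuffling cannot reveal the problem, because it removes the signal that would leak.

I would rerun with sequential regression knockoffs, which tend to hold the target with this score.

1. Group tightly linked variants, and interpret each group as a unit.
2. Taking variants in turn, regress dosage on nearby correlated variants outside the group and on their knockoffs made so far. Fitted values plus permuted residuals form the new knockoff.
3. Produce M = 5 sets jointly to steady the selection.
4. Calculate T = −log10(p) the same way for real and knockoff windows, including ancestry principal components.
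5. Give each window a margin equal to its highest T minus the median of the others. Among margins of at least t, count R real winners and K knockoff winners. Select the real winners at the smallest t with (1 + K)/(M × max(1, R)) ≤ 0.10.
6. Confirm that correlations between variants in different groups survive when one is swapped for its knockoff.
7. Simulate hundreds of traits on your lines, with known causal variants and realistic effects, and run everything. Average the fraction of selected windows lacking a causal variant, scoring empty selections as zero. Repeat with several distance tolerances, since some misses will adjoin true loci.

The last step matters most, because it tests the generator and score together. If it passes, a tenth of the new count is a rough estimate of your false windows. If you keep the original 90, give their pipeline's simulated rate, or say that 0.10 is nominal and the truth may be higher. No standard multiplier will repair it.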